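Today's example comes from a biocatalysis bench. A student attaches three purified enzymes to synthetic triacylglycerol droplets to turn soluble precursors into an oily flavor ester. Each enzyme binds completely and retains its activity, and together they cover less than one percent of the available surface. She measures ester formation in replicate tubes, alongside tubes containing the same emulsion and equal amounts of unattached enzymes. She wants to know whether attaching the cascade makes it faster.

Your first instinct is to divide the attached rate by the free rate, and here you are right. In yeast, anchored enzymes can appear to compete for scarce droplet surface, making several worse than one. Laboratories disagree about that penalty, so there you would check the combination against the best single anchor. But look at her coverage. Over ninety-nine percent of the surface remains available, and every enzyme has bound. Nothing is being crowded off. Calculate the ratio, give its uncertainty, and see whether it exceeds one.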